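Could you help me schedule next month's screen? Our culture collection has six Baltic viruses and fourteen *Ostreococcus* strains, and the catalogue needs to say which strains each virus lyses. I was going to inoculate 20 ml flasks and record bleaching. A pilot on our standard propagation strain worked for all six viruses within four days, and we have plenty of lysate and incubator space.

Whether a virus visibly lyses *Ostreococcus* depends partly on the assay. Less susceptible strains often clear in soft agarose yet survive in flasks, and occasionally the opposite happens. Your readily killed pilot strain is unlikely to show this.

On day zero, set up all 84 pairings both ways, with shared starters, lysates and incubation conditions. Give flasks 10^6 cells and 10^7 particles per ml, and give 0.15% agarose lawns duplicate 3 µl spots. Score lawns on day seven. Track flask fluorescence against controls through day fifteen. Then recheck mismatches with diluted lysate, and catalogue each result under its format.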